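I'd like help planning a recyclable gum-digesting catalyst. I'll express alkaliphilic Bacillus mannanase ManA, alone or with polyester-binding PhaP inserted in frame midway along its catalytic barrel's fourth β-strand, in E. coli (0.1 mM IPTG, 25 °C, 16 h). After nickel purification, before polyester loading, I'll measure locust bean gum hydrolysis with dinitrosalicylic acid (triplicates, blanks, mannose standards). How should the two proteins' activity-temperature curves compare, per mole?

Dinitrosalicylic acid responds to reducing ends, whatever produced them, so a temperature curve only describes your fusion if its active site is intact. A PhaP tag at either terminus would probably leave the barrel folded, with perhaps a modest shift in stability or optimum. Your insertion site is much more disruptive. The barrel's β-strands form its buried core, each hydrogen-bonded to its neighbours, and in these mannanases the catalytic acid/base glutamate sits at the end of strand four. Inserting a whole protein midway along it breaks the core and displaces that residue. Surface loops can sometimes accommodate a domain, but a core strand is very unlikely to, and induction at 25 °C won't repair the geometry.

A dead enzyme could still give you something to plot. Nickel resin captures misfolded tagged protein, while the gum's existing reducing ends give background colour. Without gum blanks incubated at each temperature, small variations could resemble a curve, especially if you normalise each protein to its own maximum.

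I expect ManA alone to give a normal curve, rising to an optimum and falling as it denatures, while the fusion stays at or near the blank at every temperature, with no meaningful optimum. Much of it may also be insoluble, so check the pellet by SDS-PAGE. I would move PhaP to the N- or C-terminus with a flexible linker, then compare absolute activity per mole before loading the polyester.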